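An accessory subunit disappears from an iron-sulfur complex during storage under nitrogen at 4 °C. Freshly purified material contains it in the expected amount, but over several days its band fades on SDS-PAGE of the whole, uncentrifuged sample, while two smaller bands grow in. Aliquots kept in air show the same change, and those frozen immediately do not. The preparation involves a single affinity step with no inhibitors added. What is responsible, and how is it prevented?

The cause is almost certainly proteolysis by a host protease carried through the single affinity step. Loss of the band from the whole sample, with two smaller bands appearing, indicates cleavage rather than dissociation or precipitation. The identical behaviour in air and nitrogen argues against oxidative damage, and freezing simply stops the protease.

To prevent it, include an EDTA-free inhibitor cocktail and 1 mM PMSF or AEBSF from lysis onwards, keep everything cold, and wash the affinity column with at least 20 column volumes. Add ion exchange or gel filtration the same day to remove the protease, then snap freeze single-use aliquots in about 10% glycerol. PMSF decays quickly in water, so add it fresh, and avoid chelators unless the clusters are known to tolerate them.

For a quick confirmation, incubate aliquots overnight at room temperature with and without inhibitors, and run them beside a frozen control. If the cocktail fails, test EDTA on a disposable sample to check for a metalloprotease. Fragment masses that add up to the parent suggest a single cut, which intact mass spectrometry or N-terminal sequencing can locate.

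If clipping persists, use a protease-deficient host or mutate the exposed site. A nicked complex can stay assembled and look normal on gel filtration, so check stored material by SDS-PAGE before using it.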